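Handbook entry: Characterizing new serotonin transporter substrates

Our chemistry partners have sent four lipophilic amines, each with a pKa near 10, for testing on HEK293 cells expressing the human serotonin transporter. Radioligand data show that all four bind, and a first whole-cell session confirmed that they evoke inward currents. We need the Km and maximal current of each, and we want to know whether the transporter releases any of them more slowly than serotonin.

1. Record at external pH 5.5 from the outset, including serotonin references. These amines enter cells as neutral bases, inhibit from inside, then leak out and reactivate the transporter. At pH 7.4, this depresses maxima and prolongs washout. Acidification cuts the neutral fraction, 1/(1 + 10^(pKa − pH)), about 80-fold.

2. Prepare the bath with (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. Fill pipettes with 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES, pH 7.2, to support forward cycling.

3. Confirm that serotonin's Km rises only modestly, to around 1 µM, showing that transport tolerates the acid.

4. Apply substrates for 5 seconds at −60 mV. Normalize to 10 µM serotonin in the same cell to correct for expression, and fit I = Imax·C/(Km + C). A downturn suggests continuing accumulation.

5. For decay, apply five to ten times Km, then switch directly into 100 µM cocaine at pH 5.5 within 100 ms. Never skip this step. Even in acid, enough amine can leak back to sustain current in plain buffer. Cocaine captures returning transporters and prevents rebinding, which can erase the entire apparent difference from serotonin.

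6. Treat serotonin identically and fit single exponentials. Expect about 3 s⁻¹, set by the potassium-dependent return step. A match means only that release is no slower than that step. Only slowness persisting in cocaine supports slow release or a slow conformational change.

7. Repeat with tenfold more substrate, because further slowing suggests residual permeation.

8. Report ionic conditions with each rate. Tight binding or slow peak recovery in exchange mode cannot confirm slow washout, since they measure different things.

This procedure rests on a few related amines, and other labs' results are mixed. Check it by comparing buffer and cocaine washouts for each compound.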